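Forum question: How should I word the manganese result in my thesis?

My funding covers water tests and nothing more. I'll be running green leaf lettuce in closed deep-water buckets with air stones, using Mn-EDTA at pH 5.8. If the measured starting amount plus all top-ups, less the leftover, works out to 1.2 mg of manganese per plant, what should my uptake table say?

Best answer: It should give 1.2 mg as a ceiling. Closed, aerated deep-water lettuce contains only about half the manganese that vanishes from its solution, and the fate of the remainder is unresolved.

Actual uptake requires drying whole plants, analyzing every part, roots included, and totaling dry mass times concentration. Published leaf concentrations vary too much to substitute. Dividing by two won't make it a measurement either, because other setups show anything from no gap to more than half.

On your budget, head the column "Manganese depleted from solution (upper bound on uptake)" and enter 1.2 mg.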